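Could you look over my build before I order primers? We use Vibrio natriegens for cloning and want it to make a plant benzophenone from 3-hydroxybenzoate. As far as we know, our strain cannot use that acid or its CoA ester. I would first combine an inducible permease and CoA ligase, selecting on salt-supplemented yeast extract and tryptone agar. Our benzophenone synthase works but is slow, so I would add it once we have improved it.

The yeast extract catches my eye, because it may already contain acids your ligase accepts. With a little promoter leak, your first construct could sequester CoA and never yield a correct colony. Put the current synthase into the vector first, then add the permease and ligase. Slow turnover should be enough to return CoA at trace substrate levels, so the extra gene may make cloning easier. I am extrapolating from benzoate in E. coli, but you can check by attempting the synthase-free assembly alongside it.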